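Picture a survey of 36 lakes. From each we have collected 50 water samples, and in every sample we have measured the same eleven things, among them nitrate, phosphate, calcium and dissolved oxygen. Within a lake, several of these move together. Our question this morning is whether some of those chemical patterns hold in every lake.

These numbers arise from processes acting everywhere, processes acting locally, and noise. Give each lake its own PCA, and you get its own blend of all three. Rotate for maximal agreement, and a truly identical component will still often miss a congruence of .95. So seeing .89 should hardly persuade you that the lakes differ.

Instead, fit the lakes together, requiring some components to have exactly the same loadings while the others vary. Raise the number required, one at a time, and watch the explained variance. As long as it barely falls, you have support for sharing.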